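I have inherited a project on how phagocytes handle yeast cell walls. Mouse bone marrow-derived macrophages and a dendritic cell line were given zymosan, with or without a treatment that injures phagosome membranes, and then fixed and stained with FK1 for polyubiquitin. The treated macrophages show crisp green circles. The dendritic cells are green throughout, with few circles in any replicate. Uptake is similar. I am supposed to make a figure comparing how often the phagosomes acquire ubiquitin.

That green throughout the dendritic cells catches my eye. FK1 binds cytosolic polyubiquitin too, so coated phagosomes might be blending in. More replicates would only repeat that bias.

I can't assume this is happening. With wild-type Legionella, intact marrow macrophages and U937 cells normally yield about 55–80% positive vacuoles. Experience of masking in U937 varies between labs, and the claim for fly Kc167 cells is unverified. Zymosan needs its own check.

First I'll request wild-type and translocation-defective dotA Legionella coverslips for both cell types. If I can readily tell positive from negative, I'll stay with intact cells.

I'll also reimage at matched settings without saturation and calculate (rim mean − adjacent cytosol mean) / cytosol standard deviation. Would a macrophage rim's extra intensity be noticeable inside a dendritic cell? Our secondary-only slide can't answer that, because it lacks FK1.

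Should the positive control be swamped, I'll isolate phagosomes from both cell types identically. That means gentle breakage, watched under the microscope, in cold isotonic buffer without detergent, containing protease inhibitors and the deubiquitinase inhibitor N-ethylmaleimide. A slow spin removes nuclei and whole cells. Then I'll spin the postnuclear supernatant onto coated coverslips, fix, and stain.

I'll pick at least 100 phagosomes per replicate by membrane marker, ignoring naked zymosan, and take my cutoff from uninjured phagosomes. Macrophage scores should survive isolation roughly unchanged, and negatives should remain negative. These checks, the buffer, and the formula are ordinary practice without formal validation.

If the gap disappears, masking probably caused it. If it stays, I'll look into membrane injury, timing, ubiquitination, and whether fragile phagosomes were lost. Finding masking would neither give me a correction factor nor prove equal recruitment. For as long as the control is hidden, my legend will say that recruitment could not be reliably assessed in intact cells.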